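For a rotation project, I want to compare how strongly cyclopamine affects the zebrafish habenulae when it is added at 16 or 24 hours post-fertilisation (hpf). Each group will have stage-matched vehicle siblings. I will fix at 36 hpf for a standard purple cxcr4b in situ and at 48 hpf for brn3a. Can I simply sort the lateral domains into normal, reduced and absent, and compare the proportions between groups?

You can, and that is the appropriate readout for this design.

Sorting by cxcr4b goes wrong when embryos are collected at about 28 hpf. Controls then have hardly any recognisably habenular expression, and a bilateral pair of patches near the midline, present even in smoothened mutants, can be scored in its place. Your earliest fixation is at 36 hpf, when the lateral domains are strongly labelled in normal embryos. Adding the drug earlier has no bearing on that, since what matters is the age at which you look. You need no extra probe or time point.

I would work through it in this order.

1. Split each clutch among the treatments and their vehicle controls, keeping drug concentration, solvent and temperature consistent.
2. Verify the stage match when you fix, as an embryo that is merely behind can have small domains.
3. Stain all groups together and develop the colour for the same time.
4. Make sure the vehicle embryos have clear habenular domains. In treated embryos, look for cxcr4b in the eye, and set aside any with no staining there.
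5. Code the samples and view the heads dorsally. Assign your three categories to the domains on either side of the pineal, without including the pineal itself.
6. For each group, divide the number of embryos in each category by the number that were scorable. Keep reduced and absent separate, because treatment from 16 hpf causes habenular loss, whereas a later start can leave some signal.
7. Score the older embryos for habenular brn3a in the same way, using tectal expression to show that the stain succeeded.

With those controls in order, smaller or missing domains, confirmed by brn3a, mean that the treatment disrupted habenular development. Normal results for both markers mean that progenitors and neurons are present. Run the experiment as planned and compare the proportions directly.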